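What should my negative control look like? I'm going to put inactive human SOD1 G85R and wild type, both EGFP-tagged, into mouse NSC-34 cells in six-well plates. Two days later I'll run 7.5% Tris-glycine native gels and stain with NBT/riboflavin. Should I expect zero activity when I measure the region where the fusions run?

Best answer: You're treating a stretch of gel as though it had one occupant. Folded molecules of quite different mass can share a position and be mistaken for each other. A single guanine-rich DNA strand, looped the right way, runs alongside structures made of several strands.

Your second occupant is endogenous mouse SOD1. Expect its clearing to spill into the measured region, so G85R may seem to have residual activity, and wild type may read high too.

SOD1-EGFP simply doesn't resolve well enough from the mouse enzyme on that gel for densitometry, though it's fine for imaging and denaturing westerns. Swap both constructs to tdTomato, which does separate, and add an untransfected lane. Quantify only once that lane and G85R are blank at the fusion positions.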